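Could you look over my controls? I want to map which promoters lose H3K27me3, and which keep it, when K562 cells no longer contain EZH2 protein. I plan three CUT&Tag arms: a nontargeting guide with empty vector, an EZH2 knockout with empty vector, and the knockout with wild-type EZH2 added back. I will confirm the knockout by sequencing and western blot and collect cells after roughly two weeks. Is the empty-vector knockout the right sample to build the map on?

The H3K27me3 in a knockout reflects both the loss of the enzyme and whatever the cells do in response. In bulk K562 cells at day 14, an EZH2 knockout carrying empty vector keeps more CUT&Tag signal than one carrying catalytically dead Y731F. That matters when you assign percent activities to variants that share the dead protein's background, because subtracting empty vector takes away too much.

You are asking what happens when the protein is absent. Any compensation belongs in your answer, and cells supplied with inactive EZH2 would answer a different question. Your verified knockout is the right sample, so proceed as follows.

1. Set up your three arms side by side in independent biological replicates, keeping the vector backbone, selection and harvest day the same.
2. Verify editing and protein loss as planned, using cells from the cultures you will profile. Repeat any knockout that retains substantial EZH2, and confirm that the add-back restores the protein.
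3. Run H3K27me3 CUT&Tag on equal cell numbers, with an IgG control. Use a normalization that preserves global changes, such as a spike-in, since scaling to total reads can hide a widespread loss.
4. Count signal in the same promoter windows in every sample. For promoters marked in the nontargeting arm, estimate log2(knockout/nontargeting) and its uncertainty across replicates.
5. Classify promoters as losing or retaining the mark, using an effect-size threshold and false discovery rate chosen beforehand.
6. Check which losses are prevented or reversed by wild-type add-back, as this supports attributing them to EZH2.

Describe the retained signal as H3K27me3 that persists after EZH2 loss. Keep your three arms and build the map from the empty-vector knockout against the nontargeting control.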